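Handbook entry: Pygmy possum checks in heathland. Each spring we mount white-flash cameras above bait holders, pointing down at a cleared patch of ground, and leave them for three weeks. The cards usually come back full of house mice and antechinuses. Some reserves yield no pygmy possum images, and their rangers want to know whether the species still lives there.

1. Set the other species aside, because they only show that the cameras work. Such cameras can detect resident Julia Creek dunnarts about a tenth as often per night as box traps.
2. Run your setup where pygmy possums certainly live, because findings vary between labs and need checking. Calculate p as independent possum detections per working camera-night.
3. For a blank survey of n camera-nights, report P = 1 − (1 − p)^n, the chance of detecting residents. If P is low, write "inconclusive", since an occupied reserve could easily look empty.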